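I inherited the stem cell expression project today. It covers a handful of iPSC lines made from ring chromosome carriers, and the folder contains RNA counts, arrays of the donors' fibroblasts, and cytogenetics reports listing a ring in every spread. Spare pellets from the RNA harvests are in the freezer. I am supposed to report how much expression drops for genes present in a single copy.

Those arrays predate reprogramming, and rings can lose large pieces in iPSCs while still being scored as rings. Nothing in this folder establishes what the sequenced cells contained. I'll send each spare pellet for a SNP array, calibrate against regions of known dosage, and turn each segment's log2 ratio L into copies using C = 2 × 2^L. Only segments within noise of one or two will enter my comparison. Otherwise, newly deleted genes could sit in my two-copy group and blur the very difference I am estimating.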